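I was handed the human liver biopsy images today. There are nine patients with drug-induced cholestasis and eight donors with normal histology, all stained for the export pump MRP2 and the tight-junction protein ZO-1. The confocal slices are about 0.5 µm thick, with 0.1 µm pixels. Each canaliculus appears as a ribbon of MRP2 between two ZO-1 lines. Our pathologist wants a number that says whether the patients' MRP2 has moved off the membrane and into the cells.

Above all, I should read membrane MRP2 at the ZO-1 peaks and leave out the middle of the ribbon. The middle is inviting, but a slice this thin may pass through microvilli or empty lumen, so dimness there needn't mean retrieval. A center ratio or inside/total fraction could blur a real difference.

I'll take perpendicular profiles, 8 µm by 0.3 µm, across straight, unbranched canaliculi. Adding both sides, M will be the MRP2 in a 0.5 µm window centered on each ZO-1 peak, N the next 0.5 µm outward, and F a 1 µm window deeper in the cytoplasm. Retrieval should lower M/(N + F).

I'll choose profiles on ZO-1 alone, requiring two resolved peaks within 15% in height and a deep valley between them. Patients are my replicates.

This approach comes from rat liver, and its optical explanation is untested, so I need checks. I'll fit the spacing limits to human canaliculi and use longer profiles to see where MRP2 plateaus. Then I'll confirm that the donors agree and that a specimen with known retrieval scores lower.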